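A measure that can be raised by an irrelevant trait flatters whoever has that trait. In some cooperation games, partners win by pressing buttons almost simultaneously after a cue. Hurried reactions are naturally alike, so two people who simply race can win most rounds while ignoring each other. The tally credits them with coordination when all they have is speed.

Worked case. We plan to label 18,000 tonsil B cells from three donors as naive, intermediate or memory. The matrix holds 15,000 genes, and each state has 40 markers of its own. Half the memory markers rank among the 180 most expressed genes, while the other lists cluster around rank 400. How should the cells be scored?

The lists differ in abundance as players differ in speed, and a rule that rewards this will pick false winners. Scanpy's `score_genes` is such a rule. Its highest control bin is so wide that roughly the upper third is undercorrected and the remainder overcorrected. Each list acquires an offset, despite sharing no genes, and here memory may absorb all three states.

Use expression-matched controls, known as Adjusted Neighborhood Scoring, as standard. Rank genes by mean log-normalized expression across the pooled donors, and remove markers in the top 50. Match every other marker to the window of 100 consecutive non-signature genes with the nearest average. Score each cell by the mean of marker minus controls, and assign the highest label. Confirm that each signature averages near zero across all cells.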